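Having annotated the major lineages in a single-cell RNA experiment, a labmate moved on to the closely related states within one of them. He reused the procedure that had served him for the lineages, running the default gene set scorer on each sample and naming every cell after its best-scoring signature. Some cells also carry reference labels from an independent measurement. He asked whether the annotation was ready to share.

It needs rescoring first. Default scorers subtract controls from broad expression bins, which represent highly expressed markers badly. Every signature therefore gets a different baseline, whether or not the lists overlap. Distinct lineages usually differ enough to survive this, whereas neighboring states can all fall to the signature with the highest baseline.

His routine choice should be Adjusted Neighborhood Scoring, which matches controls to each marker. He should merge the lineage's cells across samples, because separate scoring amplifies batch differences, and rank genes by average log-normalized expression. With control size c = 100, he drops markers in the top c/2 positions. After removing a signature's genes from the ranking, he finds for each marker the run of c consecutive genes closest to it in average expression. Each cell's score is the marker value minus that run's mean, averaged over markers. The largest score wins.

On the reference cells, he should compare the labels' balanced accuracy with ten-fold cross-validated logistic regression on the same scores. Much better regression points to mismatched scales, while two poor results point to weak signatures.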